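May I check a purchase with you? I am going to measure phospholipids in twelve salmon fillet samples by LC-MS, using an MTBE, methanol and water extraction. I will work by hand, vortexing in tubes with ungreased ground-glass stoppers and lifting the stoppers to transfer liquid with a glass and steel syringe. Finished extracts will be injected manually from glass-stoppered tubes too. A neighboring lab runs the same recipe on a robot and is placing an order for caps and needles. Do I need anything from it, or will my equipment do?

Your equipment will do. Caps and needles matter for this recipe when a robot repeatedly pierces PTFE/silicone septa and vortexes the vials. The septa then contaminate the extracts with intense polysiloxanes. A lab in that position should move to plain PTFE discs, fit a conical side-port needle so as not to core them, and check for evaporation because the discs don't reseal.

You share the solvent and the vortexing, but your stoppers are bare glass and you lift them for each transfer. There is no silicone in the closure to contaminate the extract, and your needle has nothing to puncture. That remains true right through to injection, so discs and a special needle would have no problem to solve.

Extract the salmon as you intended, adding your internal standards at the start and keeping the tubes stoppered between transfers. Carry a blank through all the same steps, as you would for any lipid analysis, to cover your solvents and glassware. Skip the order and use the tubes and syringe you already have.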